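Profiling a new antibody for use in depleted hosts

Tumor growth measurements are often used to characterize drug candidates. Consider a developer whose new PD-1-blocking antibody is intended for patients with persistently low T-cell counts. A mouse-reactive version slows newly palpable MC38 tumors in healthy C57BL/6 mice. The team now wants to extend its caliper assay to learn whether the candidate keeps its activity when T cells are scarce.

An assay reveals dependence on T-cell numbers only when those numbers limit the response. Newly palpable MC38 can respond even in severely depleted mice, so repeating the existing assay may flatter the candidate.

The first task is to find a discriminating setting. Test a reference anti-PD-1 alone against isotype in sham and depleted hosts at several sizes, including 100–200 mm³. Experience with such tumors is inconsistent between laboratories and must be checked locally. Any size that separates the hosts can serve for the candidate.

When advanced tumors fail to respond even in shams, prior chemoradiotherapy can expose the difference: shams benefit from blockade, whereas severely lymphopenic animals do not. The likely explanation is that released antigen makes expansion in draining nodes the bottleneck.

To prepare hosts, inject 200 µg anti-Thy1.2 intraperitoneally, perform thymectomy one week later, and allow six weeks of recovery. Verify that blood T cells are below 20% of normal. Thymectomy alone gives milder depletion, better examined with B16F10.

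Place 100,000 MC38 cells under the skin of the thigh. At 100–150 mm³ (length × width²/2), designated day 0, randomize within hosts to candidate, reference or isotype. Every animal receives 12 Gy to the tumor, with body shielding, and one 4 mg/kg intraperitoneal cisplatin dose that day. Antibodies follow intraperitoneally at 10 mg/kg on days 2, 5 and 8. Record volumes three times weekly to the approved humane endpoint, and assess host × treatment × time in a mixed model of log volume.

Satellite mice on days 6, 9 and 12 provide absolute nodal counts of CD44-positive, PD-1-positive CD8 cells. Split tumor CD8 counts by PD-1 status, since bystanders can maintain the total.

This regimen has little independent confirmation. A pilot should show temporary control by chemoradiotherapy and clear added antibody benefit in shams. Equal reference responses in both hosts call for a more demanding setting. Report all settings, and describe these results as activity after chemoradiotherapy.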